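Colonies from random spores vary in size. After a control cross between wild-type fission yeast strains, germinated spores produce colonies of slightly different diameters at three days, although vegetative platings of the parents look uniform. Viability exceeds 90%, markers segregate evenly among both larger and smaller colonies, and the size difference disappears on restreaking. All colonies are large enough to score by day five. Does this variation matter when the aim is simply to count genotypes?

No, it doesn't matter for counting genotypes. Spores germinate and begin dividing at different times, so some colonies get a head start, whereas vegetative cells resume growth more or less together. The loss of the size difference on restreaking fits that explanation, and your high viability and even segregation in both size classes give no reason to suspect bias.

Carry on as you are, with a few habits to keep the counts fair:

- Score or replica plate at day five, when the late starters are large enough to transfer.
- Aim for about 100 to 200 colonies per plate so that large ones don't overrun small ones.
- Score every colony on a plate or in a sector chosen beforehand, since picking by eye favours the large ones.

When you move on to mutant crosses, keep this cross as your baseline and check again that size is independent of genotype, because a slow-growing class is easy to undercount.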